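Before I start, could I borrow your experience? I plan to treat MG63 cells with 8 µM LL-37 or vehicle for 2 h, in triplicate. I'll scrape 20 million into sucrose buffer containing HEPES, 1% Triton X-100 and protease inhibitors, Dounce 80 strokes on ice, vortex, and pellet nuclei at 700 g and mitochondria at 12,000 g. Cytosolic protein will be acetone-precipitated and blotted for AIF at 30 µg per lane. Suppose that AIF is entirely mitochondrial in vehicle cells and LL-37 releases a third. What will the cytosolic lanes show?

Your comparison depends on mitochondria staying intact until the 12,000 g spin removes them. Eighty Dounce strokes and vortexing could damage some, but mechanical damage alone would probably add only modest background, because mature AIF is anchored to the inner membrane and mostly pellets with it.

The 1% Triton X-100 is a much larger problem. That is roughly 60 times its critical micelle concentration, and enough to dissolve both mitochondrial membranes even on ice. Sucrose offers no protection. Most of the AIF will be solubilised, remain in the supernatant and be precipitated with your cytosolic protein. Instead of comparing none with a third, you will be comparing nearly all with nearly all.

Expect strong AIF bands of similar intensity in the vehicle and LL-37 lanes, hiding the real release. Cleaved AIF might appear slightly lower in treated samples, at about 57 versus 62 kDa, but that would not establish its location.

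Leave out the Triton and homogenise gently in isotonic buffer, or use low digitonin titrated to open only the plasma membrane. Blot both supernatant and pellet, and confirm that COX IV and HSP60 are absent from the cytosol and that vehicle cells retain cytochrome c in the pellet.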